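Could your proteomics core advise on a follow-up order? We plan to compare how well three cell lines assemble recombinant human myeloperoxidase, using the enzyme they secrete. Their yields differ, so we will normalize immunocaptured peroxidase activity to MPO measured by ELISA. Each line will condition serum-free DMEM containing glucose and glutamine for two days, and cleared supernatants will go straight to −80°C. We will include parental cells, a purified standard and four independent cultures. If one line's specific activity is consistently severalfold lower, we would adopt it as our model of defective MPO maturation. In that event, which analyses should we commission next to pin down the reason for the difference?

Before choosing analyses, I need to know whether low activity per unit of antigen would really mean poor assembly. The ELISA probably counts active, heme-free and damaged MPO alike. Immunocapture should wash away soluble inhibitors and interfering medium components, and the parental cells cover endogenous peroxidases. Freezing could cost some activity, but one matched freeze seems unlikely to create a severalfold gap between lines.

That leaves the two days in DMEM, where the enzyme sits at 37°C with abundant chloride. Cells release hydrogen peroxide, and riboflavin in the medium can generate more under light. MPO can therefore turn over during collection, and both peroxide and its own hypochlorous acid can inactivate it. Amino acids will scavenge much of the escaping hypochlorous acid, but will protect the active site less well. There is no serum, and no pyruvate is listed to remove peroxide. Since lines differ in peroxide production and clearance, one could secrete perfectly assembled enzyme and then damage it, reproducibly across all four cultures. A standard added only at the assay would miss this.

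Would proteomics tell the difference? Oxidation can destroy heme and modify nearby residues, so reduced heme content or missing heme-linked peptides could appear to confirm a maturation defect. I consider this a substantial risk, though I cannot say it is the likeliest explanation.

I would therefore commission a recovery experiment first. Add purified MPO to live parental cultures of each line at matched density, incubate for two days, and process it as planned alongside a spike added at harvest. In parallel, remeasure the recombinant enzyme after a collection of a few hours with catalase present. If the suspect line inactivates the spike, or its deficit shrinks, I would suspect damage after secretion and order oxidation mapping. Only if the spike survives and the deficit persists would I adopt the model and order heme occupancy, covalent heme linkage and propeptide processing analyses.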